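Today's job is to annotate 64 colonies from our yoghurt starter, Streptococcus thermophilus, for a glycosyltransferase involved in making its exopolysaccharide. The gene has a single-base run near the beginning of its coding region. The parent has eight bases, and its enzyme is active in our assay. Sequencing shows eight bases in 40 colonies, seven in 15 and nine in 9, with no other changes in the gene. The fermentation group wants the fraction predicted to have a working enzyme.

The natural first move is to call in-frame colonies ON and frameshifted colonies OFF. Is there any reason to hesitate?

That rule can mislead when a tract differs from a proven active length by three bases, or another multiple of three. The frame survives, but the protein gains or loses residues and may stop working. Such a length would need an assay before I counted it.

Here the lengths are seven, eight and nine, so the differences from the parent are minus one, zero and plus one. Every in-frame colony encodes exactly the parent's enzyme, whose activity we have already measured. There is no altered in-frame protein to worry about, and the ordinary rule applies.

I will mark the forty eight-base colonies ON. The other twenty-four have frameshifts too early to leave a functional protein, so they are OFF. The predicted active fraction is 40/64, or 62.5%, and I will send the fermentation group that single figure along with the colony table.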